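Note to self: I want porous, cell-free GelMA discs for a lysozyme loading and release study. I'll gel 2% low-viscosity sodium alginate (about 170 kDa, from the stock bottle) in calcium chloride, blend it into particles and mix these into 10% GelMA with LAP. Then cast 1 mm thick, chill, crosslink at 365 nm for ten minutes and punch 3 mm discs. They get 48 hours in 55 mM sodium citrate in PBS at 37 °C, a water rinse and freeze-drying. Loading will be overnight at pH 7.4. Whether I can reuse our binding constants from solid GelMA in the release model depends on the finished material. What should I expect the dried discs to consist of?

The discs begin as calcium alginate particles inside crosslinked GelMA, so their final composition depends on what each step removes. Ten minutes of light with LAP should cure a 1 mm sheet despite some scattering, and chilling should help form a coherent network. Citrate is small and has only half a millimetre to travel, so 48 hours in an ample bath should remove most of the calcium. The water rinse should take out most of the salts and initiator residues.

Removing calcium liquefies the particles, but the alginate still has to leave. Sacrificial leaching works readily when the dissolved material is small or the pores connect to the outside. These chains are about 170 kDa, stiff and highly charged, and they form coils tens of nanometres across. The low-viscosity label does not make them small. I expect the mesh of 10% GelMA to be nearer ten nanometres, and dispersed particles will mostly sit in closed pockets.

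Cavities at the cut surfaces should empty, and shorter chains may work their way through, but much of the interior alginate probably stays, although results on this differ between laboratories. Freeze-drying would deposit it on the cavity walls, so convincing pores under a microscope would not demonstrate removal.

Would the remainder matter? Equal volumes of particles and GelMA solution would make alginate about a sixth of the starting polymer mass. With a carboxylate on every sugar, even part of that could rival the net charge of the GelMA. Lysozyme is strongly positive at pH 7.4, so I would expect greater loading and slower, more salt-sensitive release.

I expect porous GelMA containing a substantial amount of trapped alginate, mainly as the sodium salt, and I would fit new binding constants for that composite. My one check would be a uronic acid assay on digested, finished discs against a GelMA-only blank. I am fairly confident that enough alginate will remain to matter, though I cannot predict the fraction closely.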